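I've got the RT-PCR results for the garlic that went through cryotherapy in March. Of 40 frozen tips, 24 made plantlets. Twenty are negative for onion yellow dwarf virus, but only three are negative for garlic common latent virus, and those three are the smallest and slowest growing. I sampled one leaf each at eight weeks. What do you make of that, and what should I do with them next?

Your 60% regrowth and 20 of 24 negative for onion yellow dwarf are encouraging, and garlic common latent virus is often harder to remove. I'd treat the three negatives as provisional. They may be slow because only a few uninfected meristem cells survived, or they may carry virus that is still below detection.

Keep them as separate lines, sterilising tools between them, and prioritise any negative for both viruses. Retest for both after three months in insect-proof conditions, using two or three leaves and a plant RNA control. Only call them clean after testing new growth following bulb dormancy.

Meanwhile, keep the vigorous plants that lost onion yellow dwarf. As a fallback, multiply these, give them three to four weeks at about 36°C, and repeat cryotherapy.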